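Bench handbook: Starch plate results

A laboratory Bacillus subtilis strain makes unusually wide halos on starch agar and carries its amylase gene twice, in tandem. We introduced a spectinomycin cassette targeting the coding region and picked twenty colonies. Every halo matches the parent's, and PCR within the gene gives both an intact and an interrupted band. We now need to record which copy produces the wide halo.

Recording "either copy suffices" would assume that both knockouts are among these colonies. Recovery can favor one identical copy so strongly that the responsible copy is never hit, and the two bands look the same either way.

1. Locate each cassette, because a halo tests only the copy disrupted. Use a primer past the insertion site with a partner upstream of the duplication for copy one, or across the junction for copy two. Verify that both copies remain.

2. Tally about twelve independently transformed clones, since siblings add no information. How often recovery is lopsided is unknown, so measure it here.

3. Compare halos directly if both mutants turn up. Otherwise, try a homology arm unique to the missing position. This may fail, but further picking could be endless.

4. Seek separate evidence for the untouched copy. Transcript far above twice the single-copy level suggests unequal copies. Compare promoterless, native-promoter and junction-plus-promoter reporters, checking growth because burden distorts signals.

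5. Record a copy supported this way as implicated, since only its disruption can show necessity.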